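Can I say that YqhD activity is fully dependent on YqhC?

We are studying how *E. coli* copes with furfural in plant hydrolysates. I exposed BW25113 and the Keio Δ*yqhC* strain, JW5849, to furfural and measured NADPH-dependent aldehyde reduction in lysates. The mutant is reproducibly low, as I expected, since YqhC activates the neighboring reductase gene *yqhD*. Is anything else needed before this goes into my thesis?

That strain cannot support the claim, because the deletion in JW5849 also removes the beginning of *yqhD*. It is effectively a double mutant and would lack YqhD activity even if YqhC played no part. More replicates would only repeat the error. Here is how to get an interpretable answer.

1. Confirm what is missing, as you should before interpreting any library knockout. Locate the construction primers' homology arms in the BW25113 genome. Everything between them was replaced. Without primer records, sequence both cassette junctions.

2. Lay that interval over the current annotation on both strands, checking coding sequences, ribosome binding sites, promoters and regulator binding sites.

3. Describe your existing data as a combined disruption that cannot measure regulation. Flipping out the cassette will not bring back the lost DNA.

4. Make a narrower deletion within *yqhC*, preserving the intergenic region, and sequence its junctions. This is the essential repair. If the control elements are poorly defined, begin one version just after the start codon and another farther inside. Agreement supports regulation, while disagreement suggests a local effect or residual YqhC function.

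5. Assay these alongside the parent and Δ*yqhD*. Add knockouts of co-regulated genes such as *dkgA* to assess their contributions, and an unrelated knockout with the same cassette as a marker control.

6. Estimate the dependent fraction as (parent − clean Δ*yqhC*) / (parent − Δ*yqhD*). This assumes that other reductases contribute equally in all strains. If losing YqhC changes them too, measure that background separately in a double mutant.

7. Supply *yqhC* alone on a plasmid. It should rescue the clean deletion, but it cannot repair a broken *yqhD*.

Your conclusion may still be qualitatively right. However, the size of the bias in enzyme activity has not been measured, and the last two steps rest on general genetic reasoning. Running JW5849 beside your rebuilt strains will show how much difference it makes.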